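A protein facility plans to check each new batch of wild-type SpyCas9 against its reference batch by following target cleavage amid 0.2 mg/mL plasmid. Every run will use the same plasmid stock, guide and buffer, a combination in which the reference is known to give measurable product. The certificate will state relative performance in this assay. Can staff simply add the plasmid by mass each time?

Add the plasmid by mass, without a new titration. A cleavage curve depends on the enzyme, guide, buffer and competing DNA. Competition in turn depends on the DNA's mass and its inhibitory strength per unit mass. That strength can change sharply when salmon sperm DNA replaces plasmid, so such swaps need checking. Here the stock is fixed, and equal mass therefore means equal competition. With guide and buffer also fixed, differences beyond assay scatter reflect the enzyme batch. Run new and reference batches together at 0.2 mg/mL, and release those whose rate and plateau meet your usual tolerances.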